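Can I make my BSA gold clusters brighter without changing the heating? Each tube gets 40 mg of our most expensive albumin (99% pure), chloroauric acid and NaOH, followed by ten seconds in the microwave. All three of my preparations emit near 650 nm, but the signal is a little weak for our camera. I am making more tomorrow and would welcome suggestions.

See whether your bottle says "fatty acid free". High purity is the biggest help, but defatting costs a little brightness.

If it does, dissolve palmitic acid at 15 mg/mL in ethanol and pipette 62 µL into each tube, giving six per albumin. This works even just after the synthesis. Expect roughly 25% more quantum yield, though support comes from one supplier's protein, so keep a solvent-only control of the same age.

If your albumin was never defatted, you already have the best off-the-shelf choice, and supplementing it has no established benefit.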